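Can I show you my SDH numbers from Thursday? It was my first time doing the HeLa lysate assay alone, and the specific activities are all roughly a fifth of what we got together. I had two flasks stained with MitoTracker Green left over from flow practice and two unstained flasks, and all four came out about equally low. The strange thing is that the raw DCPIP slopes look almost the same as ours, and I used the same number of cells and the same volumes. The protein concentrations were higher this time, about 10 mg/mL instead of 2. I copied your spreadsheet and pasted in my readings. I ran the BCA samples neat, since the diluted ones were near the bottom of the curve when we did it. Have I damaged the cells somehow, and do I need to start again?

Your cells are very probably fine, and I don't think you need to start again. My bet is that the spreadsheet is still multiplying your protein readings by the dilution factor from our run, although your samples were neat. A leftover factor of five would turn 2 mg/mL into 10 and cut every specific activity to a fifth. Getting the same slopes from the same number of cells says the enzyme is working as before, and MitoTracker can't explain the drop because the unstained flasks match.

Click on a protein concentration cell and follow the formula back, looking for either a dilution column or a five typed into the formula itself. Then read one sample's absorbance off Thursday's standard curve by hand. If you get about 2 mg/mL, save a copy of the sheet and set the BCA dilution factor to one, and the activities should fall into line. Leave any dilution factor for the DCPIP reaction alone. If the BCA factor is already one, check that the sheet uses Thursday's standards rather than our old curve.

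Also check that your sample absorbances sit below your highest standard. The usual BCA range ends at 2 mg/mL, so your neat samples may be borderline, and a true 10 would be far off the scale. If they're above it, or the hand calculation still comes out high, repeat just the BCA on leftover lysate at one in two and one in four, with the standards in matching buffer. Frozen lysate is fine for this. The two dilutions should agree after correction, and a well of lysis buffer alone will reveal interference from something like DTT. If there's no lysate left, you can still compare both runs as activity per million cells.

For next time, one in two should put you mid-curve, and it's worth giving the dilution factor its own labelled cell. Comparing the raw slopes was exactly the right check to make.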